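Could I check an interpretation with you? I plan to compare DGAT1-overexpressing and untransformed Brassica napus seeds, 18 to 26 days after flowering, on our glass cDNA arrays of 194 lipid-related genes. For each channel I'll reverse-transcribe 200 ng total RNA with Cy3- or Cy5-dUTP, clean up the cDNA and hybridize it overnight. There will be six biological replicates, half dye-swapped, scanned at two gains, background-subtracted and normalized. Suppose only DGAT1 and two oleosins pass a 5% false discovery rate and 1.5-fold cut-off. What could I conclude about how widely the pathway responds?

The interpretation depends on how much of each transcript reaches its spot as fluorescent cDNA. Of 200 ng total RNA, most is ribosomal, and only roughly 2 to 4 ng is mRNA. Reverse transcription copies a fraction of that, and bulky Cy-dUTP is incorporated inefficiently. Clean-up loses more, leaving perhaps a nanogram or less of labelled cDNA. During hybridization, most of this stays in solution and is washed away. No step amplifies it.

Direct labelling for glass arrays normally uses roughly 10 to 50 µg total RNA, so this input is about 50 to 250 times too low. Oleosin transcripts are extremely abundant in filling seeds, and an overexpressed DGAT1 transcript may also be plentiful, so these could still register. Most lipid enzymes and regulators have far rarer transcripts and would probably sit at background.

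Raising the scanner gain enlarges that background along with the signal. Subtraction then leaves small, erratic differences, which fail the statistical test whether or not the gene has doubled. Normalization and six replicates cannot recover signal that was never captured. The three hits are therefore just the kind of genes expected to survive a severe sensitivity limit, even if much of the pathway responded.

The result would support changes in DGAT1 and two oleosins, provided their spots are clearly above background, but it would say almost nothing about the breadth of the response. Most of the other 191 genes would probably be unmeasured and should not be called unchanged. The remedy is to amplify the 200 ng by T7 transcription before labelling, or to label tens of micrograms directly. A pilot slide should establish how many spots exceed the negative controls, with RT-qPCR on several modestly expressed enzymes as a check. A narrow response can be claimed only among well-detected genes whose confidence intervals exclude a 1.5-fold change.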